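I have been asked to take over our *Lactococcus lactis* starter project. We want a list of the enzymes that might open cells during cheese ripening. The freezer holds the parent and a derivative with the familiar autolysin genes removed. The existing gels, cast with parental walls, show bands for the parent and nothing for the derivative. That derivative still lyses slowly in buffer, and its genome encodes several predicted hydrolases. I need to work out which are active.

Those gels only report enzymes that release wall material. A minor hydrolase could nick a tightly linked mesh and leave it standing, so my priority is a looser mesh from this same starter. Another strain would be easier to obtain, but my enzyme might barely touch its walls.

1. I will obtain or construct a less cross-linked derivative. In *Enterococcus faecalis*, the choice is the mutant lacking all three class A penicillin-binding proteins. Here I will try viable penicillin-binding protein mutants and require a higher ratio of monomers to oligomers by muropeptide analysis.
2. I will collect it at about OD600 0.3, even though ripening involves old cells, then wash and autoclave it.
3. I will treat half with trichloroacetic acid and rewash it. Some enzymes need the polymers this removes, while others are hindered by them, so each half gets its own gel at 0.2% weight/volume. Parental cells will go through identical treatments.
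4. I will load extracts and about 20 µL of overnight supernatant from both the parent and the autolysin mutant.
5. After electrophoresis, I will incubate the gels in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton at 37°C for 72 hours, or about 36 for comparing intensities. My stain will be 1% methylene blue in 0.01% potassium hydroxide.
6. For any new band, I will send the matching slice of an ordinary gel for mass spectrometry. The most abundant hit may be a bystander, so I will delete each candidate, look for band loss and restore it by complementation. Then I will test purified protein on the starter's native and stripped walls in solution.

I am extrapolating from one enterococcal enzyme, and cross-linking is only the probable explanation. My parental gels will show whether weakening helps here. Proteins that refold badly or need partners could still escape me.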